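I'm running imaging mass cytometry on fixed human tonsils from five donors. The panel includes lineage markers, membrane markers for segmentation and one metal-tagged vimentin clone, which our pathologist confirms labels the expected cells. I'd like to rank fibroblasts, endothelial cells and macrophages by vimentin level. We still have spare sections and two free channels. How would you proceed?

Spend a free channel on a second vimentin clone against a different epitope. Metal counts measure bound antibody, and fixation or binding partners might hide an epitope more in one lineage. A clone can therefore mark the correct cells yet misorder them in every donor, however you normalize. Little is known about how common this is, so check directly.

Titrate both clones and co-stain several tonsils. Include each clone alone to detect competition, and swap metals to exclude channel effects. Segment on the membrane markers and obtain background-subtracted mean counts, A and B.

For clearly positive cells, calculate d = log2(A/median A) − log2(B/median B), with medians from each imaged region. Plot d by lineage and size, using donors as replicates for confidence intervals. One unit between lineages represents twofold disagreement.

Then rank the lineages with each clone. Keep differences that share a direction and clearly exceed the disagreement. Where the clones conflict, don't average them. Seek mass spectrometry of sorted cells, or report labeling intensity with the named clone and explain that it may not reflect abundance.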